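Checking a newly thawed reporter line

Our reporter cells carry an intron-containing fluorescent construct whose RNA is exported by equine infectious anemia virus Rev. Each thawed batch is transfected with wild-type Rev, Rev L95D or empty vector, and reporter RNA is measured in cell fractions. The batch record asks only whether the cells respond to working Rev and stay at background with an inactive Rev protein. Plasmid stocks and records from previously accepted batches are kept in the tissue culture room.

Use the L95D stock as it is. This mutant causes trouble when its failure is taken as evidence that a transcript needs multimerization, because it also loses nuclear localization. That question calls for L95D with a C-terminal SV40 nuclear localization signal, or for E109K. Here the mutant only has to be inactive, and the reason for its inactivity does not enter the decision. Either substitute could retain export activity and make a worse negative control.

1. Seed the new batch beside an accepted batch at equal density. The reference helps distinguish a poor thaw from a poor transfection day.

2. Transfect replicate wells with each of the three plasmids, keeping total DNA constant. Empty vector defines the background, while L95D shows whether expressing an inactive Rev changes it.

3. Harvest all wells at the same time, using the interval in the earlier records. Reporter RNA accumulates, so timing affects the comparison.

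4. Blot a whole-cell sample for Rev. A negative control is informative only if its protein was made.

5. Reserve cells for total RNA, then separate nuclei from cytoplasm. Check a nuclear RNA marker in both fractions, because broken nuclei can mimic export.

6. Treat the RNA with DNase and quantify the unspliced reporter by RT-qPCR, normalizing to a stable reference RNA. Include reactions without reverse transcriptase, since reporter DNA would also amplify.

7. Accept the batch if wild type raises cytoplasmic reporter RNA into the established range and L95D stays near empty vector. Otherwise, check transfection, fraction purity and plasmid identity before thawing another vial.

8. Record a passing batch as responsive to functional Rev. This is the claim that the comparison supports, and no further mutants are needed to release the cells for use.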